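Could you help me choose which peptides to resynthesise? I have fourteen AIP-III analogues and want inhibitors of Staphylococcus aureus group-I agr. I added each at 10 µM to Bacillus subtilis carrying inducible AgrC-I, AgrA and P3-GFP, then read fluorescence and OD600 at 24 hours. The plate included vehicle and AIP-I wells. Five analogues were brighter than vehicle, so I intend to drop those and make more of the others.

Dropping whatever raises the signal is the usual first cut, but here it could discard good inhibitors. In B. subtilis, AIP-III itself can give about 70% of the AIP-I response, although it inhibits group-I agr in S. aureus. Close analogues can behave similarly, so keep all fourteen for now.

1. Measure F, the blank-corrected fluorescence per OD600, in uninduced cells and in induced cells with vehicle or saturating AIP-I. Basal AgrA activity can leave only a twofold window. If background is high, check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
2. Run AIP-II and AIP-III alone. Expect AIP-II below vehicle and AIP-III nearer AIP-I.
3. Score each analogue as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), keeping negative values. Treat positive scores as provisional.
4. Most importantly, titrate every analogue against a fixed activating dose of AIP-I. Any of your five that lowers this signal is a partial agonist here and may be an inhibitor natively.
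5. Rank by those curves, and confirm your favourites in an S. aureus group-I reporter before resynthesis.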